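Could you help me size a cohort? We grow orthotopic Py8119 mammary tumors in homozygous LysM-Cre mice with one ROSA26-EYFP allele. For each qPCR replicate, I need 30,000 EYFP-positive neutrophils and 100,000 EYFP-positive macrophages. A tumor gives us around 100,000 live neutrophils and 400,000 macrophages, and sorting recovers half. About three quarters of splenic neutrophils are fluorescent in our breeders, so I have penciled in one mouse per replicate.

Plan on three. Labeling inside tumors can be far below that in healthy spleen, even with homozygous Cre, so assume 0.2 for neutrophils and 0.5 for macrophages. Multiplying live cells by labeled fraction and recovery gives 10,000 neutrophils and 100,000 macrophages per mouse, making neutrophils your limit.

Results vary between labs, so check these fractions in an endpoint pilot. Gate by surface markers, then read EYFP against a Cre-negative tumor. Include blood and lung. Expect better-labeled lung neutrophils and almost universally positive alveolar macrophages if the reporter is working.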